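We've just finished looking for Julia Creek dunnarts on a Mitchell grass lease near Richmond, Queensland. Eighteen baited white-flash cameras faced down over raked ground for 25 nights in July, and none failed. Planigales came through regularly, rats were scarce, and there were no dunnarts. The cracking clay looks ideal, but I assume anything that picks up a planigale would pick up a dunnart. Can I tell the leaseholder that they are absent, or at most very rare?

Neither claim is supported. These cameras can record planigales readily yet detect resident Julia Creek dunnarts roughly a tenth as often as box traps do.

Taking p as roughly one detection per 2,000 camera-nights on occupied ground, your chance was 1 − (1 − p)^450, or about 20%. Report that figure and call the survey inconclusive.

Next, set 100 Elliott traps 50 m apart, baited with peanut butter and bacon, for seven cool, dry-season nights, repeating if unsuccessful. The evidence is thin and other groups' results vary, so check both methods on an occupied grid.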